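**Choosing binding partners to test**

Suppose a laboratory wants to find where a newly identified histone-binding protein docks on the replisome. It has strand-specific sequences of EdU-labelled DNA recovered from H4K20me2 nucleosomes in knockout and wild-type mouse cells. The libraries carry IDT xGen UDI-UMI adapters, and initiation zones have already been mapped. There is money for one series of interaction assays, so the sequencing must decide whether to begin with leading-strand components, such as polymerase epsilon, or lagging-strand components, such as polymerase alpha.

The choice hangs on the sign of the SCAR-seq partition score, and that sign depends on the adapters. Generic Y-adapter geometry suggests that read 1 matches the nascent strand, but xGen UDI-UMI libraries are reported to yield its complement. The customary (F − R)/(F + R) would then direct the whole budget to the wrong side of the fork.

With F and R denoting forward and reverse read 1 signal, calculate **(R − F)/(R + F)**, provided the software has not already exchanged the strands. A knockout profile that is negative left of initiation zones and positive to their right shows parental histones favouring the leading strand. This suggests impaired delivery to the lagging strand, making polymerase alpha a sensible first candidate. The opposite profile points towards polymerase epsilon.

Before ordering reagents, pass a known mutant through identical library preparation and analysis. H4K20me2 in MCM2-2A cells must come out strongly leading. This matters because the reported inversion comes from a methods note citing the manufacturer, with no direct comparison of adapters.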